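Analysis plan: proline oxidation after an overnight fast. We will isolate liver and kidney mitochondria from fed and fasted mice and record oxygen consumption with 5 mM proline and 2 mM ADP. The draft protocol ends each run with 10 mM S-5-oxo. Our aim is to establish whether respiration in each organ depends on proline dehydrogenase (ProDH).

The primary outcome will be the fall in respiration with tetrahydro-2-furoic acid (THFA), which inhibits ProDH in both organs. S-5-oxo cannot serve this purpose, because at 10 mM it slows liver respiration but leaves kidney respiration essentially unchanged.

Separate aliquots will receive 2, 5 and 10 mM THFA at constant proline. A dose-dependent decline will count as evidence of ProDH dependence, even where S-5-oxo does nothing. Because evidence for this tissue difference comes from one laboratory, we will check both compounds in each organ, using liver as the positive control for S-5-oxo.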